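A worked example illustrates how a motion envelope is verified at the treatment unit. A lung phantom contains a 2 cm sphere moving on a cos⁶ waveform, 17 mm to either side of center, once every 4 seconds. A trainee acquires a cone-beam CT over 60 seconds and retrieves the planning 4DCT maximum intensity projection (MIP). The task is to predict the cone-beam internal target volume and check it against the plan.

Acquisition time decides the prediction. In a scan lasting about 6 seconds, motion this large and this weighted toward exhale leaves most positions represented at very few angles. The contour then collapses to around 1.2 times the static volume. This acquisition lasts 60 seconds and covers 15 breaths, so every part of the path is seen from angles spread around the rotation. The usual expectation of agreement with the MIP is correct.

First calculate the swept volume, πd³/6 + πd²A/2. With diameter d = 2 cm and amplitude A = 1.7 cm, this is 4.2 + 10.7, or about 15 cc, which the MIP should approach. Next, threshold both images at −600 HU and remove artifacts by hand in the same lung window. Finally, register on the stationary phantom body and compare the contours.

Volumes within about 1 cc and a Dice overlap near 0.8 support accepting the cone-beam contour as the full envelope for this setup. No correction factor or additional scan is needed.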